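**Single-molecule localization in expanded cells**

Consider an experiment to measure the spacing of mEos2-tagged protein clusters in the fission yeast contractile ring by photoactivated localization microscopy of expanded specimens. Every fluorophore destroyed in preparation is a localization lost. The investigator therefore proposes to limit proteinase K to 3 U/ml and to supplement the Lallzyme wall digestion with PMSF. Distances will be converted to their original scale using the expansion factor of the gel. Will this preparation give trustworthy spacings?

Distances in an expanded specimen are meaningful only when the cells have swollen uniformly with the gel. At this proteinase K dose, PMSF during Lallzyme treatment leaves cells distorted or well short of fivefold expansion. Whether or not the suspected loss of Lallzyme's own proteolysis is responsible, the spacings would be wrong.

Fluorescence is better protected by withholding detergent until after wall digestion and adding 0.05% fresh glutathione during gelation. The investigator should therefore omit PMSF, retitrate proteinase K for the revised wall treatment, and choose the uniformly expanding condition that retains the most mEos2.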